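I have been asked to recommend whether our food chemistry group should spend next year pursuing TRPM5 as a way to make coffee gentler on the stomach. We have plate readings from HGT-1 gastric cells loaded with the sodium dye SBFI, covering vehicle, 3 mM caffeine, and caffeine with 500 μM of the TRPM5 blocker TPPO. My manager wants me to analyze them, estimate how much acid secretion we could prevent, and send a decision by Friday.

The decision rests on whether TRPM5 contributes to sodium entry, and these plates cannot settle that. In HGT-1 cells, that dose of TPPO lifts the signal about as much as caffeine does, so the pair gives roughly double. I could wrongly reject a channel whose knockdown removes most of the caffeine response. Switching drugs won't rescue me, since nicotine lowers resting sodium and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum.

I will request separate TRPM5 and TRPM4 knockdowns, verified by qPCR, with mock and non-targeting controls. Each group needs vehicle and caffeine, six wells apiece, in at least four independent experiments. From the 340/380 ratios at 30 minutes, I will calculate response as R(caffeine)/R(vehicle) − 1 and inhibition as 1 − response(knockdown)/response(control).

The acid estimate needs its own proton secretion assay, because losing most of the sodium response may cut secretion by only a tenth to a third. TPPO's oddity is known for just one line and dose, and TRPM5 blockers can still reduce secretion. Friday's memo will recommend deciding after both measurements.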